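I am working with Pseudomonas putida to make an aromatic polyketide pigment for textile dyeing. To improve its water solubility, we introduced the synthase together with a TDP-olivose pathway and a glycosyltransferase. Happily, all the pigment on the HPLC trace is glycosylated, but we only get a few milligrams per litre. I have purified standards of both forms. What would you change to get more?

The usual first move is a stronger synthase promoter, since no pigment is waiting for sugar. However, a sugar pathway can drag down polyketide production while still converting everything that remains, so your trace cannot settle the choice.

Build the same strain without the sugar genes and grow three cultures of each. Use both standards, with recovery checks, to obtain molarities. Add the producer's two pigment forms together and divide by the pigment in the new strain. Near one, go ahead with the synthase. Far below one, tackle sugar supply.

Olivose derives from TDP-4-keto-6-deoxy-D-glucose, so search your genome for enzymes competing for it. Start with rmlC and look for counterparts of E. coli wecDE and vioAB. Delete those the cells tolerate losing, and leave rmlA and rmlB working. Then try extra olivose gene copies, followed by synthase tuning.

Such deletions can be worth about tenfold for E. coli macrolides, but I cannot promise that in Pseudomonas. Judge each mutant against its parent by absolute glycoside titre, and recompute the ratio.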